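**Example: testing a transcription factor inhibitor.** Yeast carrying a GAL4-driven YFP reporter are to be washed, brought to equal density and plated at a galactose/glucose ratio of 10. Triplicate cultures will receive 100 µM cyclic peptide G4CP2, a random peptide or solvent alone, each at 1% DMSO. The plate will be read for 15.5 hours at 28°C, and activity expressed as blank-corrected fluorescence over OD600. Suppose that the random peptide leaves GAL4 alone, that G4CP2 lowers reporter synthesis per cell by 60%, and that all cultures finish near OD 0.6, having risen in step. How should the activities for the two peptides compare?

G4CP2 should give about 40% of the activity seen with the random peptide, which should match solvent alone.

A ratio can mislead if treatment changes its denominator. A toxic peptide could reduce cell density, and slower division would also alter how quickly YFP is diluted. Either explanation requires the cultures to grow differently. Here they start at equal density, rise in step and finish near OD 0.6, so cell mass and dilution are comparable throughout. They also share the same DMSO concentration.

The straightforward reading therefore holds. Fluorescence per OD reflects reporter synthesis per cell, and it will be roughly 60% lower with G4CP2 than with the random peptide.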